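"The ampicillin worked" is the tempting conclusion when bacteria take up a dye reserved for damaged cells. But in one rapid test, which includes an additive to help the dye enter, resistant E. coli can register as dead too. The drug possibly strains their walls enough to admit dye without killing them.

Cell biologists face something similar when counting fat droplets sent to lysosomes, the cell's digestive compartments. Their reporter detects arrival by sensing acid. Forcing delivery can weaken that acidity, so the count probably falls short. In each case, the experiment seems to disturb something its own detector relies on.

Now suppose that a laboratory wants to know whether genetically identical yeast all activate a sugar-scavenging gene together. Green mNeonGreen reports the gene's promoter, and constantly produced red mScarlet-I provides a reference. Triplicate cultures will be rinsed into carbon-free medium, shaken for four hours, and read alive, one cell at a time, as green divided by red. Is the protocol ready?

This detector relies on both proteins keeping their brightness, and hunger changes the chemistry around them. As with the droplets, something present could go uncounted, and the laboratory would announce a class of unresponsive cells that may not exist.

Yeast denied glucose do divide into two groups, one of which becomes strongly acidic. Standard tables suggest that the proteins should tolerate this about equally, yet green fades and red endures, probably because mNeonGreen is more acid-sensitive inside yeast. Equal promoter activity can then yield two different ratios.

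The protocol needs revising. Let mScarlet-I report the promoter, verify it with a known trigger, and analyze only single, unbudded cells. Divide each red reading by forward scatter, the deflected light that indicates cell size.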